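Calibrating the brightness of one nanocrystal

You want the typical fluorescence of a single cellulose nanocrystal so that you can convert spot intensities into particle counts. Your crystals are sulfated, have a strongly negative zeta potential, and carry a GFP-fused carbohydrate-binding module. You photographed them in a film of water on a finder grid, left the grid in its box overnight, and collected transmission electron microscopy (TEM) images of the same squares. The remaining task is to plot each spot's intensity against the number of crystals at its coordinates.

The intensities were recorded wet, but the crystals were counted dry. Evaporating water moves and clumps nanocrystals, even ones whose charge keeps them apart in suspension, so the crystals at a given position may not be those that produced the light. Alignment beads cannot undo independent movements, and drying before photography sharply dims GFP. Collect new pairs with the crystals held in gelatin before either image is taken.

1. Bring the labeled crystals to 0.002 mg/mL. Label any fresh batch with 0.05 mg/mL of the GFP fusion for 30 minutes at room temperature.
2. Add an equal mass of 2% gelatin. The resulting 1% gelatin keeps crystals separate, bright and stationary while leaving them visible in TEM.
3. Warm at 45 °C for 15 minutes, then cool to room temperature.
4. Leave 5 µL on a Formvar/carbon finder grid for 2 minutes and blot. Make a gelatin-only blank too.
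5. Promptly photograph both with a GFP filter and a 40×/0.95 air objective at fixed exposure. Record landmarks and avoid the bars, which can add background.
6. Let the grid dry and revisit the spots in TEM. Do not wash or stain it, because rewetting may shift the crystals.
7. Accept a pair only when the neighboring spots form the same pattern in both images. Count crystals by TEM, since fluorescence resolves about 200 nm at best.

Dilute the crystals if spots overlap, and blot more thoroughly if contrast is weak. Take any dimensions from a separate, negatively stained grid without gelatin, as lengths can read greater in gelatin.

Evidence for this preparation is limited, and neither signal loss nor the fraction of crystals detected is established. Before trusting a calibration, check whether brightness changes with time after blotting and whether TEM reveals crystals that gave no spot.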